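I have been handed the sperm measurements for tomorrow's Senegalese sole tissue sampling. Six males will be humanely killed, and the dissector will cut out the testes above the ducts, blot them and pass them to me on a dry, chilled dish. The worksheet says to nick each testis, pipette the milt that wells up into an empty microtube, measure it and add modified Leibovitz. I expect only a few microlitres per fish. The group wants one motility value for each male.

My first question is whether the milt can wait while I measure it. If I were stripping live sole, it could not. Urine comes out through the pore with the milt and appears to activate the sperm by altering osmolality and pH. For that job I would put extender in the syringe first and draw everything straight into it.

These samples come from excised testes, though, and never pass the pore or meet urine. The sperm should stay quiet in their own fluid during a brief, cold measurement. I will follow the worksheet as written.

1. I will label six dry tubes and chill them along with the extender. The seawater will stay by the microscope with its own pipette.
2. I will nick each testis away from visible blood vessels and transfer the milt to its tube, using a fresh tip for each male.
3. I will measure the volume by pipette and cap the tube, since so small a drop dries quickly.
4. I will add four volumes of extender and mix gently. For 5 µL of milt that means 20 µL, giving a dilution factor of five.
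5. I will hold the tubes over ice and read each one promptly, moving them to 4°C if there is a delay.
6. I will activate 1 µL in about 20 µL of seawater and score movement at 30 seconds. Three separate activations will give me a mean for each male.
7. I will record every result, including zeros, with the time since dissection.

On the results sheet I will describe these as testicular samples, because they may not behave exactly like stripped milt. Anyone who wants the leftovers later should retest them first. All I need to prepare tonight is the tubes, tips and extender.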